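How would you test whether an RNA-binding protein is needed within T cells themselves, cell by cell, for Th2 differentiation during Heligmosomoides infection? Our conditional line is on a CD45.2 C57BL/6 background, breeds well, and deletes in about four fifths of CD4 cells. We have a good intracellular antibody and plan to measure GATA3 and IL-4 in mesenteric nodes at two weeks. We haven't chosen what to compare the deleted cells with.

The choice turns on the fact that these cells help to create the conditions for their own differentiation. In such a system, a widespread defect changes the surroundings as well as the affected cells. Controls in another animal enjoy different surroundings, while a few normal cells in the same animal may be too deprived to show what they can do.

Your undeleted fifth will be tempting, but it can fail along with the mutants, probably because the node contains too little IL-4. You could find no difference and overlook a true intrinsic requirement.

Since a match with escapers can't rule that requirement out, compare mutant with wild-type donor cells in mixed chimeras. Irradiate CD45.1 hosts and give them your mutant marrow mixed equally with CD45.1/CD45.2 control marrow. About 60% of donor T cells should then carry a working gene. Prepare control-only chimeras alongside, and rest all of them for at least eight weeks before infection.

At harvest, gate live single CD4+ T cells, separate the donors, and discard host events. Use your antibody to keep escapers from diluting the mutant population. Confirm that control cells respond well in the mixture, and lower the mutant share if they don't. Then test GATA3+ IL-4+ frequency between donors, paired by mouse.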